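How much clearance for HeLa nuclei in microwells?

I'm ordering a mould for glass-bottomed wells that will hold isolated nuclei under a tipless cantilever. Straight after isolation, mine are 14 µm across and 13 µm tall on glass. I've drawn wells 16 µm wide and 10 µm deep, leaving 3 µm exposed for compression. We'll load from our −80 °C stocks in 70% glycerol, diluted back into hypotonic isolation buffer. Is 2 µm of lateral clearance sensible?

Check the depth first, because your cantilever may never touch them. After that storage, nuclei can remain shrunken even back in isolation buffer. Estimate width as 14 × 0.74 ≈ 10.4 µm and height as 13 × 0.67 ≈ 8.7 µm, which is below your rim. Keeping your margins gives wells roughly 12.4 µm wide and 5.7 µm deep. Those multipliers are only lightly supported, so before ordering, thaw a tube, measure both dimensions on at least 20 adhered nuclei at your normal loading time, and redraw around those.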